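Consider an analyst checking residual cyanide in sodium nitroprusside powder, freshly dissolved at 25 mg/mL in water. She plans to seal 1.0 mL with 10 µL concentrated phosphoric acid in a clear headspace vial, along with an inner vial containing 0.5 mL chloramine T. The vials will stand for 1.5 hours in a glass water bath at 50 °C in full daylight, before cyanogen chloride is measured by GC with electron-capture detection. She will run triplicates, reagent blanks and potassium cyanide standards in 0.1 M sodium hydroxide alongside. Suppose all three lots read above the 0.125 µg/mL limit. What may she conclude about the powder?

In this method, acid converts free cyanide to hydrogen cyanide, which crosses the headspace and reacts with chloramine T to give cyanogen chloride. We therefore measure any cyanide that becomes free during the incubation, whatever its origin. Nitroprusside carries five cyanide ligands on each iron atom, and its solutions decompose in light, losing nitric oxide and going on to release cyanide. This is why infusions of the drug are wrapped in foil.

We can see how little decomposition it would take. Cyanide makes up about 44% of the dihydrate's mass, so a 25 mg/mL solution holds roughly 11,000 µg/mL in bound form. The limit of 0.125 µg/mL corresponds to freeing only about one part in 90,000. We should expect 1.5 hours of full daylight, through clear glass, in warm acid, to exceed that comfortably.

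We might also wonder whether the concentrated drug changes the recovery of cyanide relative to drug-free standards. The powder brings no formulation ingredients, and the chloramine T sits apart from the sample, so we would expect at most a modest proportional bias, which a spiked sample would reveal. Cyanide made by light, however, could be many times the limit. Her blanks and standards contain no nitroprusside and will look normal, while her triplicates may agree well because they share the same exposure.

So she cannot conclude that any lot fails, since even clean powder would probably read high. Nor has she shown that they pass. We would repeat the test with fresh solutions prepared under dim light and incubated in foil-wrapped vials, including spiked samples and several incubation times to check that heat and acid alone are not releasing cyanide. Only an excess that persists in the dark, and levels off with time, can be attributed to the powder.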